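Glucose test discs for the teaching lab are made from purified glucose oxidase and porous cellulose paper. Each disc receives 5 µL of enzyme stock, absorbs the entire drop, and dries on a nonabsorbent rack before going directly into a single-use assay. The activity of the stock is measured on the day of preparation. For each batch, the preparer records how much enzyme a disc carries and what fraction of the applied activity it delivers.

1. Take the applied dose as the loading. A separate protein balance is needed when a carrier is shaken in enzyme solution and binding is inferred from the activity left behind, because enzyme inactivated in the liquid then looks bound. Here the whole drop stays in the paper, with no supernatant or rinse, so the amount is known directly.
2. Multiply stock activity in U/mL by 0.005 mL to obtain the units applied. This is the activity a disc would deliver if none were lost or hidden.
3. Assay several finished discs under the conditions used for the stock, so that the rates are comparable. Subtract the reading from a disc spotted with buffer to remove any background from the paper.
4. Divide the mean disc activity by the units applied, and report the percentage with its spread. Any loss during drying properly belongs in this figure, because the affected enzyme is on the disc.
5. Describe the loading as enzyme deposited, since this procedure does not test how firmly it is attached.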